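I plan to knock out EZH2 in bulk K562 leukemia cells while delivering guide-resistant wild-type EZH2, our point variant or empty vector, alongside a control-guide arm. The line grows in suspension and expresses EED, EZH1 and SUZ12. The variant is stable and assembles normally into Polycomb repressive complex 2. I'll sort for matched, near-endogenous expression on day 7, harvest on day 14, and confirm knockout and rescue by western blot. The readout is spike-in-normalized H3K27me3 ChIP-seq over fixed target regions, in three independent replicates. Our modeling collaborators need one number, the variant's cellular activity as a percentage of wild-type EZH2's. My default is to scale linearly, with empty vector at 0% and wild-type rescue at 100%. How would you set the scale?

Your ChIP signal registers the H3K27me3 that has accumulated at those regions, whichever enzyme made it. Spike-in normalization preserves global differences, and two weeks of K562 division should largely dilute the original mark. What remains in the empty-vector arm should therefore come mostly from EZH1 and from cells that escaped knockout.

Subtracting that background works only if it stays the same when you add the variant, and there is a specific reason it might not. With EZH2 absent, EZH1 has less competition for EED and SUZ12. Your variant is stable and assembles normally, so it can take those partners from EZH1, and from any surviving endogenous EZH2. An inactive variant could then score below zero, while a partly active one could merely replace the methylation it displaced and appear dead. Restoring EZH2 protein could also stabilize the shared subunits, so the size of the offset is hard to predict. Matched expression and western blots cannot measure its effect on methylation, but an assembly-competent, catalytically dead EZH2 would give you the appropriate baseline.

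At the other end, wild-type rescue is the right 100%, since it shares the variant's delivery and sorting. However, target regions can approach saturation, so a slower enzyme may restore most of the mark by day 14. Linear scaling therefore describes restoration of the mark, and your collaborators should not treat it as a relative catalytic rate.

I would add a guide-resistant, catalytically dead EZH2 arm at matched expression and make that 0%, keeping empty vector to show the offset. Within each replicate, calculate 100 × (variant − dead) / (wild type − dead). Give the modelers the mean with its uncertainty, labeled as the percentage of wild-type EZH2-dependent H3K27me3 restored.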